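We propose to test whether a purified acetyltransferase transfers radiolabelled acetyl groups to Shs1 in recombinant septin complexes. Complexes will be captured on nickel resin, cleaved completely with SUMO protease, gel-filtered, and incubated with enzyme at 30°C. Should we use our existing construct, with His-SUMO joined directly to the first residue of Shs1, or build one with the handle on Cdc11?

The first option puts a handle on the molecule being assayed, and such additions can obstruct normal contacts. A fluorescent degradation tag on a Toxoplasma kinase, for example, can impair gliding before degradation is induced, probably through bulk. In yeast, C-terminal GFP greatly reduces Shs1's acetylation signal, which usually argues for purification through a partner.

However, a tag must be present to get in the way. SUMO protease leaves no extra residues, and the radiolabel records only acetylation that occurs after cleavage. The enzyme will meet untagged Shs1 by either route. I recommend using the existing construct, purifying as proposed, and reading incorporation in the Shs1 band.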